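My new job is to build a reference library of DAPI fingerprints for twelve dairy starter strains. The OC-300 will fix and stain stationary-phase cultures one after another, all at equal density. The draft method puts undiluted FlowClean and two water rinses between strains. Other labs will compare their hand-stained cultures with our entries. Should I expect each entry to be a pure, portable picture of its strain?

Our cells will be processed in freshly cleaned, reused chambers, and theirs won't. Where a wash precedes a reaction in the same space, whatever is left of the wash becomes an unlisted ingredient. If it is designed to digest biological matter, it may alter the specimen.

Here that ingredient would be FlowClean's protease and detergent. Fingerprints can be distorted after neat or even 10% cleaner, probably because two rinses miss some droplets. I can't say which of my strains are susceptible, but an affected entry might lead another lab to reject a perfectly good starter. I shouldn't expect purity either, since undiluted cleaner leaves nearly as many cells behind as water does.

I'll change the method to 1% FlowClean, 5 mL plus 495 mL of ultrapure water, through the entire sample path and followed by two rinses. Even then I expect about 1–4% of one strain to appear in the next, nowhere near 0.1%, so faint clusters can't count as identifying features. Before accepting an entry, I'll measure that strain's carryover into water blanks and confirm that its pattern matches both manual staining and water-only washing.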